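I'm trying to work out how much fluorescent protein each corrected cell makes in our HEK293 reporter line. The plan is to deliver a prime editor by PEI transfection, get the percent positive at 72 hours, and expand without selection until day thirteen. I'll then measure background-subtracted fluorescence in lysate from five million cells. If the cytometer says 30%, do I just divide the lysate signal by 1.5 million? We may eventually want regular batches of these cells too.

That denominator will be too large, so you'll underestimate the signal per corrected cell. After transient prime editing, the positive fraction in unselected HEK293 reporter cultures shrinks considerably from its 72-hour value, and PEI makes the loss especially large. The edit itself is permanent. The likely explanation is that heavily transfected cells die or stall while their neighbors keep dividing.

Here is how I'd run it.

1. Transfect with Lipofectamine LTX, TransIT-LT1 or FuGENE 6. You'll get a higher edited fraction than with PEI and lose less of it, but you'll still lose some.
2. Read replicate cultures at 72 hours and passage them identically.
3. On day thirteen, split each suspension, running one portion on the cytometer and lysing a counted portion. This step matters most, because both measurements now describe the same population.
4. Calculate signal per corrected cell = lysate signal / (cells lysed × day-thirteen positive fraction).
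5. Compare the two flow readings. A fall exceeding the spread among replicates shows that the earlier one overstates what you harvested.

Don't take that fall as evidence that the correction slows growth. Once sorted and recovered, corrected cells keep up with unedited ones. If you suspect a lasting cost in your line, mix sorted, recovered positives 1:1 with unedited cells and track their share for twelve days.

For regular batches, a workable route is a piggyBac transposon carrying the guide and editor, with puromycin resistance joined to the editor through P2A. Weeks of continuous selection give roughly 50–70% editing with an efficient reporter guide. Use CAG rather than CMV. It greatly improves an integrated editor in 293T cells, though that gain isn't established for vectors that also carry the guide. Should editing stay low, check editor expression before redesigning anything.

For now, pair every lysate with its own same-day flow sample.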